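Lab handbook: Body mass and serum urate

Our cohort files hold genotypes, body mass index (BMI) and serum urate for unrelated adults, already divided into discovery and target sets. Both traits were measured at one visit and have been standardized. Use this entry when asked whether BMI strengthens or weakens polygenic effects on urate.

Use BMI's polygenic score in the interaction product.

1. In discovery, scan urate ~ SNP + BMI + SNP×BMI and BMI ~ SNP, with covariates, to obtain weights.
2. Build standardized target scores: S_add and S_int from the first scan, S_BMI from the second. Verify that S_BMI predicts BMI, because power depends on it.
3. Test the product in urate ~ S_add + BMI + S_int + S_int×S_BMI + covariates. Multiplying by measured BMI can mistake a reversed interaction for yours, even with robust standard errors.
4. Swap traits and repeat, correcting for both tests, because urate could be the modifier.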